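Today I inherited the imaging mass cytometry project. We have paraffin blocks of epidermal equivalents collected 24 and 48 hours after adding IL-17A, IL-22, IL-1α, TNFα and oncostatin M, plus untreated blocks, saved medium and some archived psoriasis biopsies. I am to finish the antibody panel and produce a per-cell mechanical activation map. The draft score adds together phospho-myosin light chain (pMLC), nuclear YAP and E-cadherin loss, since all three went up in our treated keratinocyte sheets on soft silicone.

Adding these markers only makes sense if they move together in tissue, and I should expect them to split. Nuclear YAP and junction damage appear in both systems, but pMLC tends to fall in stratified epidermis by 24 hours. The sum could label cells as activated while their myosin phosphorylation is dropping. The silicone offers no reassurance, because flat cultures show the rise on soft and stiff supports alike.

Why the split? Flat cells pull on matrix adhesions, which inflammation enlarges. Upper epidermal cells depend on junctions and differentiation, and both suffer. That is only a hypothesis, but it tells me where to look.

1. I will drop the combined score and validate antibodies against both Ser19 and Thr18/Ser19 pMLC.
2. I will map untreated blocks first, looking for basal cytoplasmic Ser19 signal and diphosphorylated outlines in the spinous and granular layers. My prediction is less of each after treatment, with gaps in the outlines.
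3. I will take mean ion counts over the epidermis, subtract background and divide treated by untreated, then repeat by layer. Independent cultures will supply the effect size.
4. I will measure E-cadherin, β-catenin and keratin 10 protein, expecting clearer junctional loss at 48 hours. Transcripts could miss it.
5. YAP gets a separate map of background-corrected nuclear signal divided by neighboring cytoplasmic signal. Our pixels are coarse, so I will verify this and border continuity by confocal microscopy.
6. I will test the saved medium for IL-8 and check that the same cytokine batch raises monolayer pMLC.
7. In the biopsies I will judge pattern, because handling alters phosphoprotein intensity.

The expected fall comes mostly from immunostaining of one immortalized line, so I want to see it by fluorescence on adjacent sections before booking the instrument. I will label the maps by marker, since none of them measures force.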